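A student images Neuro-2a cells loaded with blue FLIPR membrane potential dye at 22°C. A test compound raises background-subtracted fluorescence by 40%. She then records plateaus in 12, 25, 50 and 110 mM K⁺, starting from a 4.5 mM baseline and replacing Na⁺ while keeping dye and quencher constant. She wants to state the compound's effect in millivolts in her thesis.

**1. How should she turn these readings into a voltage change?**

She should make a Nernst fit, regressing ln(F/F0) on ln(K/4.5) with an intercept, where F0 is baseline fluorescence. All four steps qualify because they exceed 10 mM. If the plot is straight and K⁺ governs the potential, its slope is the magnitude of the dye's apparent charge, |z|. Then ΔV = (25.4 mV/|z|) × ln(1.4).

**2. Why not use the fuller Goldman-Hodgkin-Katz equation?**

It needs permeabilities that she has not measured. Overgenerous Na⁺ and Cl⁻ values make the dye seem too sensitive and the response too small. A fitted |z| of 1 or more is the warning sign.

**3. Should she trust a slope of 0.68, or one of 0.30?**

The first matches the expected charge of about −0.7 and gives roughly 13 mV. Such estimates can fall within about 10% of voltage clamp, though that has had little testing. The second gives 28 mV, but may simply mean that K⁺ depolarised her cells less than predicted. It could be more than double the truth, so it needs electrical verification before use.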